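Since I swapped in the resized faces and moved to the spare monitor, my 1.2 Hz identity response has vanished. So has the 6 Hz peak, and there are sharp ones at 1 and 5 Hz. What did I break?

The spare monitor is almost certainly refreshing at five-sixths of the rate your script expects. Ten frames per face gives 6 Hz at 60 Hz but 5 Hz at 50 Hz, putting every fifth face at 1 Hz. Going from 120 to 100 Hz, or 144 to 120 Hz, does the same. Resizing alone wouldn't shift the frequencies.

Check the display settings and restore the original rate, or choose a multiple of six and adjust the frames per face, such as 20 at 120 Hz. Then time a run: 360 faces should take 60 seconds, and probably take 72 now. If the refresh rate is right but runs are still slow, preload the images and check for dropped frames. If the duration was right all along, check the sampling rate your analysis assumes.

Your recordings are probably usable, since the 1 Hz peak should be your identity response. Reanalyse at 1 Hz and its harmonics, excluding multiples of 5 Hz, and keep them separate from the 6 Hz data. Have the script measure the refresh rate at startup and stop if it's wrong.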